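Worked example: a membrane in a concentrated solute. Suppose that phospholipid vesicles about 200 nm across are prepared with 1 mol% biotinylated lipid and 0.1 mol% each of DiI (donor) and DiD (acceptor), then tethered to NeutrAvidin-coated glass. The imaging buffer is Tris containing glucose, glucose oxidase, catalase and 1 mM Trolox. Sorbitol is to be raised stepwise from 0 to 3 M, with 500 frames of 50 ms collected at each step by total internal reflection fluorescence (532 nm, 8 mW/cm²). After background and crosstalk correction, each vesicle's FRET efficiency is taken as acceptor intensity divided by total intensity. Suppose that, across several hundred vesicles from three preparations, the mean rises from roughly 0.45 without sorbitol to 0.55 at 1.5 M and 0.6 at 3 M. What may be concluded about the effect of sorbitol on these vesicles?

Let's follow one tethered vesicle through the titration. At each addition, water leaves within seconds or less, while sorbitol barely enters. With only dilute buffer inside, the vesicle loses most of its volume. Its membrane can hardly shrink in area, so it flattens or folds, and at molar sorbitol it also becomes dehydrated. By the time we image it, dyes on formerly distant patches can be within transfer range.

Could handling and light produce the same rise? Each step gives 25 seconds at 8 mW/cm², only 0.2 J/cm², with oxygen scavenging and Trolox present. We expect little bleaching, and losing acceptors would lower FRET anyway. Sorbitol is no detergent, and these long-chain dyes stay in the bilayer. Even if a piece of membrane tore away, it would take both dyes with it and leave their density about the same.

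The dyes also experience a more viscous medium with a higher refractive index, so let's size that up. Going from 0.45 to 0.6 raises the acceptor-to-donor ratio about 1.8-fold. Suppressing the donor's nonradiative decay brightens both channels and largely cancels in that ratio, while the higher index tends to weaken transfer. DiD brightening could contribute, but it would have to approach twofold to explain everything, which is unlikely for a dye already restrained by a membrane.

We can reasonably conclude that sorbitol increases energy transfer in a concentration-dependent way, most likely because osmotic deflation and compaction bring the dyes closer together. The smaller increase above 1.5 M fits vesicles with little water left to lose. These are apparent efficiencies averaged over many dye pairs, so they support a structural change without giving us a new diameter or distinguishing flattening from folding and tighter packing.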